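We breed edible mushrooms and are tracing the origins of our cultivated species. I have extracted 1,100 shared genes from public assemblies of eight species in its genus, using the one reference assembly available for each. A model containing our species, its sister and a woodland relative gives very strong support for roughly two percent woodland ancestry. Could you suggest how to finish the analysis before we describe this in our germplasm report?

What catches my eye is two percent resting on one assembly per species. In that situation, even decisive bpp support can disappear or return as you change the species and the other exchanges modelled.

Fit all eight fungi, alternative triplets, and groups of about five that include lineages involved in major gene flow elsewhere. Run the groups and the full set both with and without that gene flow. Put woodland ancestry in your report as established only if every version supports it. If they conflict, call it an open question.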